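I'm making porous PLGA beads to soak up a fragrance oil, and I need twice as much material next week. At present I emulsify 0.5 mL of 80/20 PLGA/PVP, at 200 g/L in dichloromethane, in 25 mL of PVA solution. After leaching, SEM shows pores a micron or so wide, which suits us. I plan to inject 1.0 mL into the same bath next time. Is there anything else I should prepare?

Prepare a second 25 mL bath and put 0.5 mL into each. Your present oil-to-water ratio is 2%, within the narrow 2–2.5% range that gives micron-scale pores. Doubling the injection makes it 4%, where pores become small or vanish. A generous excess of water also fails: at 1%, below dichloromethane saturation, expect submicron pores.

If you prefer one vessel, start with 1.0 mL in 50 mL. The range rests on limited evidence and may shift with mixing and evaporation, so check 1.5%, 2%, 2.5% and 3% by SEM in that vessel first.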